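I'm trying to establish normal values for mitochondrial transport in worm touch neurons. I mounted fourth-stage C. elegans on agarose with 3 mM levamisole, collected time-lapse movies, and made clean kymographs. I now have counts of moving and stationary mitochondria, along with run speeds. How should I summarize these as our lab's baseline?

Collect your baseline without levamisole, using a microfluidic membrane for restraint. Your dose can roughly double the moving fraction while lowering anterograde speed by about a quarter, so your averages could mislead in opposite directions.

Evidence is limited, so check with stage-matched worms under membrane alone, drug alone, and both, keeping membrane pressure constant. Calculate moving divided by total mitochondria per animal, and summarize speed separately. If the combined group resembles the drug-only group, the drug is responsible. Label your existing values as treated, and keep them out of the baseline.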